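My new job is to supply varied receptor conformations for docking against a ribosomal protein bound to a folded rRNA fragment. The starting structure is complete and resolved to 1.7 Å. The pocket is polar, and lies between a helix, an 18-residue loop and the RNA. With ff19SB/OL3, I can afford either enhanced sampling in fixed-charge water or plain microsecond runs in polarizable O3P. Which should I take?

Most people would first question the starting coordinates, but a complete structure at 1.7 Å is good enough for this.

What bothers me is that the second route gets its variety by changing the forces. That changes which shapes are favored, as well as how fast they are visited. If the new solvent is poorly balanced against the solute, the additional shapes may simply be stages of falling apart.

O3P with ff19SB/OL3 can disorganize the protein of a complex in a few hundred nanoseconds, probably through such an imbalance. The trouble starts at termini, metal sites and long loops, and a long loop forms one wall of my pocket. Clustering would hand me an attractive set of open cavities, and we might buy compounds to fit sites that don't exist.

I'll take enhanced sampling with fixed charges. First I need an ordinary baseline, because I can't simply trust OPC either. It preserves some complexes for 500 ns, but on the microsecond scale it can undo intricate RNA folds, and there is limited evidence of interface loss. I'll start with about four 500 ns replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, and keep logging interface and RNA tertiary contacts through every later run. Before an unusual conformation goes to docking, I'll check its protein RMSD and look at whether the loop has moved or unraveled.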